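Can a reference stock mislead you? Wheat geneticists locate DNA markers by testing lines that lack a chromosome segment. One standard line retains some supposedly deleted markers, possibly because the material moved to another chromosome, so those markers get mapped too near the centromere.

In yeast, the accepted baseline for a heme sensor comes from a strain with a broken regulatory gene and unusually high free heme, making normal strains seem deficient. Both stocks contribute something that their users never asked for.

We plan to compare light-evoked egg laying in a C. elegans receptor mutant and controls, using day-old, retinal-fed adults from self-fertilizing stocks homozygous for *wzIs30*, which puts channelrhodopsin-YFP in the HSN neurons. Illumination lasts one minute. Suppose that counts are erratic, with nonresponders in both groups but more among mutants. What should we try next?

| | Trusted stock | Hidden property | Misreading |
|---|---|---|---|
| Wheat | Deletion line | Retained DNA | Wrong position |
| Yeast | Laboratory strain | Excess free heme | False deficiency |
| Worm | Transgene homozygote | Some malformed HSNs | False signaling defect |

Suspect the stock before adding animals. Two copies of *wzIs30* sometimes derail HSN development, nobody knows how, and a more susceptible mutant could lay fewer eggs than its control for that reason alone.

You need no unrelated stock here, just one copy fewer. Cross homozygous transgenic males with otherwise identical nontransgenic hermaphrodites, separately for mutant and control. Test fluorescent daughters, and examine HSN morphology in both genotypes before interpreting any remaining difference.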